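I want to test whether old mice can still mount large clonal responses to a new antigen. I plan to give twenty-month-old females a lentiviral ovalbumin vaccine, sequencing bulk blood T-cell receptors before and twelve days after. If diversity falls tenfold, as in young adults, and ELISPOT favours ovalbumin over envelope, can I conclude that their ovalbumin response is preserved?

At both ages you're measuring an entire treatment and interpreting one part. That lets generic effects of administration masquerade as specific activity. Gene editors see this when an enzyme aimed at a reporter lowers its protein without making the intended edit.

Your equivalent is narrowing caused by the injection regardless of ovalbumin, which could make a weakened response look intact.

Empty vector can itself cut diversity around tenfold, much like vaccine, however strongly ELISPOT favours the antigen. The evidence is limited, so measure this at each age. Sequence old and young empty-vector groups with matched production, dose, route and timing, at equal depth. Then ask whether the vaccine's excess over control changes with age, including V/J usage and the share of clones above 1%, which may be more informative than diversity.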